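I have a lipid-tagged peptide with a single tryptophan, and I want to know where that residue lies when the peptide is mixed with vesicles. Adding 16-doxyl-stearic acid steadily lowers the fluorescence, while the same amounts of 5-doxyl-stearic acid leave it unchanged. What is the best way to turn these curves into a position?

Such curves can arise from a surface tryptophan, probably because the flexible 16-doxyl chain reaches up to the interface, although that explanation is inferred. Buried residues usually respond to both probes, so your curves give no depth.

Instead, titrate acrylamide with and without vesicles, and compare the slopes of unquenched over quenched intensity against concentration. Compare emission spectra too. A sharply reduced slope with a blue shift supports burial. A largely retained slope with emission near 350 nm supports surface placement, provided an independent assay, such as di-8-ANEPPS, confirms binding.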